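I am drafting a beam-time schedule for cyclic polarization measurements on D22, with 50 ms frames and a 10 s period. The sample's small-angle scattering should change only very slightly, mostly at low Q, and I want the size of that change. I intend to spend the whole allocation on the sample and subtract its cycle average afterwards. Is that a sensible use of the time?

Give a comparable share to a blank. This crossed-wire detector can modulate leaked beam by nearly 0.1%, which survives subtracting the average and likely spreads into low Q. Longer counting cannot remove it.

Minimize beamstop leakage, and never normalize by an unchecked beam spot. Run the blank with identical microwaves, trigger, framing, geometry and beamstop. On a common scale, remove each dataset's cycle mean, then subtract the blank's remaining oscillation from the sample's at each Q. Although not shown to beat fitting the background, this is workable, so schedule the blank now.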